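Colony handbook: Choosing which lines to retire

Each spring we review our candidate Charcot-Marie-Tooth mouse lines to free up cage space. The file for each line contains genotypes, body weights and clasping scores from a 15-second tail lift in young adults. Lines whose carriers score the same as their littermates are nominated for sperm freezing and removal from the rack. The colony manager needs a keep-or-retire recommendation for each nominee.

1. Hold any retirement that rests on the 15-second score. Mildly neuropathic carriers may stay splayed for a couple of minutes before slowly closing, so a useful line can look normal.
2. With ethical approval, film carriers and wild-type littermates from the belly side during one continuous six-minute suspension from a fixed support, stopping for distress. Most wild types remain splayed throughout, which makes late closure visible.
3. Measure the angle between the hindlimbs at 1–2 and 4–5 minutes, blind to genotype and with preset landmarks and frames. Clasping grades can overlook partial narrowing.
4. Base the recommendation chiefly on the late angle, counting each mouse once. Plot every minute too, since the timing comes from only one model at one age.
5. Keep lines whose carriers narrow more than controls, and book rotarod and nerve conduction, because closure has other causes.
6. For the rest, record the age and "no narrowing over six minutes". Nerve disease could still be present or appear later, so weigh that before retiring them.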